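An electrophysiologist would naturally assume that a channel mutated to hold its slow gate open shows only fast gating. In the Y512A version of the chloride channel CLC-0, however, the slow gate still closes often. These interruptions mingle with the fast closures and depress the calculated opening rate.

A plant biologist may similarly trust an inducible gene for auxin synthesis to be silent without inducer. Background expression can already stimulate callus, a mass of dividing cells, so induction appears useless against that baseline. In each case, activity presumed absent enters the calculation under another name.

**Worked case**

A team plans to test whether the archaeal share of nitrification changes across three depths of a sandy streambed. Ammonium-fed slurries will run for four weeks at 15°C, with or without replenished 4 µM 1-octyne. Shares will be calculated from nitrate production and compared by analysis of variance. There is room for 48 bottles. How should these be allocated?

The calculation takes bacterial activity under octyne to be nil, as the others did slow gating and uninduced expression. Whatever remains will be labelled archaeal. Without growth, and with archaea unaffected, the octyne-to-control ratio is R = a + f(1 − a), where a is the archaeal share and f the surviving fraction of bacterial activity.

For illustration, let a be 0.02 throughout. If f is 0.5 at the surface and 0.15 below, the apparent shares are 51% and 17%. Stream sediments can show escape of this order, and extra replication would only make the false trend more convincing.

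The bottles must therefore measure inhibition too. At each depth, assign four each to uninhibited, octyne, acetylene and no-ammonium treatments. Count bacterial and archaeal amoA genes initially and finally. Where bacteria grow and nitrate rises under octyne, fit a growth model to all treatments, giving each depth its own f. Compare the modelled uninhibited shares, provided both nitrate and gene counts fit well.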